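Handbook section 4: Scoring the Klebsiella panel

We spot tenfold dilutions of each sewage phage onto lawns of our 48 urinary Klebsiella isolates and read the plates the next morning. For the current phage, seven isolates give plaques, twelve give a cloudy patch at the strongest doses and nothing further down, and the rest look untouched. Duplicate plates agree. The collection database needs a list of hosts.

Cloudy patches arise from non-productive effects or from replication too weak to form plaques, so those twelve isolates remain unresolved.

1. Infect growing broth cultures at 0.1 phage per cell, so progeny stand out. Include cell-free and isolate-only controls to reveal drift and resident phages.
2. Titrate supernatants at 0 and 24 hours on the propagation strain, because plaques form there.
3. Run two independent experiments in duplicate, because counts vary.
4. List isolates as hosts by broth assay when titres reproducibly rise beyond titration error and controls, since that demonstrates replication.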